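When does a negative result mean no? Spread laboratory E. coli mutants around a spot of sulfonamide, and the cleared zone may be empty after two days, long enough for most antibiotics. Resistant cells can be there nonetheless, growing so slowly under the drug that seeing them takes about a week.

Or give the implantation signal LIF to mutant mice with deficient uterine glands and weak progesterone responses. On the standard day it fails, but a day later it works, because the uterus has caught up. Both negatives come from holding a slow case to an ordinary schedule.

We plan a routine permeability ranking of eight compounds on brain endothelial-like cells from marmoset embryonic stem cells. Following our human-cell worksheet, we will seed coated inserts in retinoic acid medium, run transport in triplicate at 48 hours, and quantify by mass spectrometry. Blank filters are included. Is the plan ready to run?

The worksheet carries a waiting time across to a new species, so the parts line up as follows.

- **The imported deadline:** two days of incubation, the standard injection day, and transport at 48 hours.
- **The slow process:** colony growth, uterine priming, and possibly barrier tightening.
- **The false verdict:** no resistance, no rescue, and eight similarly permeable compounds.

A plate can simply be read again, but transport, like the injection, must be started at the right moment. Leakage through an immature layer would push permeabilities upward and together.

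Marmoset cells may or may not lag. Their mouse equivalents do, taking a week to reach 350–400 Ω·cm², with only about 140 on day 3, so the plan needs a time course first. Begin with collagen IV/fibronectin, which outperforms laminin-511 more than twofold in the mouse model. Feed and measure resistance daily for eleven days, or longer if readings keep climbing. Schedule the compounds for the plateau you find, keeping 48 hours only if the curve supports it.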